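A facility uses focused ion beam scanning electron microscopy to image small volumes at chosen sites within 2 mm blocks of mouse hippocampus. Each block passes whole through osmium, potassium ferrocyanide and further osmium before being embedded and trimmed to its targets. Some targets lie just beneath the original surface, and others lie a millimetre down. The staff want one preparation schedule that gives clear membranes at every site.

The signal at each site depends on the metal left there, and ferrocyanide can remove osmium that was already deposited.

Let the bath last T, and let it take a(x) to reach depth x. Local exposure is then roughly T − a(x), or zero before arrival. A deep target needs T to exceed its waiting time by enough to develop contrast. A shallow target experiences nearly all of T, so it loses stain first and may eventually disintegrate. T therefore has both a lower and an upper bound, and osmium's square law supplies neither.

The upper bound is poorly known. Damage is reported past about 12 hours at room temperature, although 17–22 hours with subsequent osmium can suit 2 mm brain blocks.

It follows that T must come from a matching validated protocol, used in its entirety, or from observation. Place fully osmicated spares in buffered 2.5% ferrocyanide for 1.5, 6, 12, 18 and 24 hours, with identical later steps. Image shallow and deep sites, and select the smallest T giving clear deep membranes without a pale or crumbling exterior.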